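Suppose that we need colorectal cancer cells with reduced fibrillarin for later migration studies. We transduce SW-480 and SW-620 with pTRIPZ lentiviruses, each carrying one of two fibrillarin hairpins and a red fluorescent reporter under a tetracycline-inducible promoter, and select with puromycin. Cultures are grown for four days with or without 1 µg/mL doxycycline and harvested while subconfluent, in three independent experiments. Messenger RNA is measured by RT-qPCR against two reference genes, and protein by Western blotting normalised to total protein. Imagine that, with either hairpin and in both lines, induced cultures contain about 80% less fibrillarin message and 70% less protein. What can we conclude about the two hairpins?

In pTRIPZ, doxycycline switches on a transcript carrying both the red reporter and the hairpin, which is processed into a guide that directs destruction of the target message. Each induced culture is therefore compared with the same transduced population left uninduced. Could doxycycline itself have lowered fibrillarin? At 1 µg/mL it can modestly affect mitochondria and growth, but that is very unlikely to remove 80% of this message relative to two reference genes in subconfluent cells.

Both hairpins give effective, inducible fibrillarin knockdown in SW-480 and SW-620, leaving about 20% of the message and 30% of the protein after four days. Both are suitable to take into the migration studies.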